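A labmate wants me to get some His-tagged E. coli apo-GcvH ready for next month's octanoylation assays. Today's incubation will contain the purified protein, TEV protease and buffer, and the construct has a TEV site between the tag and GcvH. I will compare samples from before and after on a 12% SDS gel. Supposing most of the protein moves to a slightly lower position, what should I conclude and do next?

A lower GcvH band can mean added mass. After reaction with LipB and an octanoyl donor, the tagged protein outruns its apo form on this kind of gel without being cut. My tube, though, will hold neither a transferase nor a donor, so nothing in it can attach an octanoyl group. It will hold a protease that removes the tag, and the ordinary reading applies. I will count the new lower band as cleaved GcvH, pass the digest over nickel resin and collect the untagged protein in the flow-through.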